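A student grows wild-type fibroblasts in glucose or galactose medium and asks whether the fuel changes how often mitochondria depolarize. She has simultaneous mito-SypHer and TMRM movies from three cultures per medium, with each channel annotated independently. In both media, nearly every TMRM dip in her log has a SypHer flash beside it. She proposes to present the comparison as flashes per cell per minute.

Counting flashes is the usual approach, and it misleads when depolarizations stop producing pH responses. If a cell depolarizes D times per minute and a fraction c of these alkalinize the matrix, its flash rate is F = cD. Between media, therefore, F₂/F₁ = (c₂/c₁)(D₂/D₁).

Her log puts c near one in both, leaving F₂/F₁ ≈ D₂/D₁. She can divide each cell's flashes by minutes recorded and compare across cultures as proposed. Other labs report mixed results on this pairing, so check c before borrowing her approach for different cells.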